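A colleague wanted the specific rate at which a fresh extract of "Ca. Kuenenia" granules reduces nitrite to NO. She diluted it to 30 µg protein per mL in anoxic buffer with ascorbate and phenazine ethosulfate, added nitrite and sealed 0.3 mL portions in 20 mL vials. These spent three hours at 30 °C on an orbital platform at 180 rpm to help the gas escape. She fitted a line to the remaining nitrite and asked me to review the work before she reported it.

Her slope reflects enzyme activity under the conditions in the vial, including its motion. The roomy headspace helps, probably by drawing off inhibitory NO, but shaking has been observed to lower activity in these extracts, so her rate may be too low. Diffusion alone should clear NO from such shallow liquid within minutes. I advised repeating the three hours with the same vials standing still in the dark. Because the evidence is thin and the effect's size unknown, she can run shaken replicates alongside, with enzyme-free blanks for both, and resume shaking only if it proves better.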